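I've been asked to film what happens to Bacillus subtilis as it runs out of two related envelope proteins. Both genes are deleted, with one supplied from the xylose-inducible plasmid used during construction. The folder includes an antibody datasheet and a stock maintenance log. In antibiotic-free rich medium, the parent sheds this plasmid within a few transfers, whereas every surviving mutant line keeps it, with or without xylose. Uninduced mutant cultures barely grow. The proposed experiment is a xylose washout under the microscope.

Is washout the right experiment? I would hesitate if the construction history were the only reason for keeping the plasmid. Counterselection can miss a perfectly viable mutant, and then it is better to remove the plasmid and study a sequenced null.

The log answers that concern. The parent loses this plasmid easily, yet the mutant holds on to it with no antibiotic present, and its growth depends on induction. That is evidence that the finished strain needs the gene under these conditions. I'll go ahead as proposed.

I'll grow cells with xylose to early exponential phase, wash them and split the suspension. One half gets xylose back, and the other goes without, in otherwise identical medium. I'll film both and track length, width, division and lysis. From parallel cultures I'll take timed samples for immunoblots, so that I can relate the first visible defect to the amount of protein left.

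Some expression may persist without xylose, so the figure legends will call these cells depleted and give the residual level.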